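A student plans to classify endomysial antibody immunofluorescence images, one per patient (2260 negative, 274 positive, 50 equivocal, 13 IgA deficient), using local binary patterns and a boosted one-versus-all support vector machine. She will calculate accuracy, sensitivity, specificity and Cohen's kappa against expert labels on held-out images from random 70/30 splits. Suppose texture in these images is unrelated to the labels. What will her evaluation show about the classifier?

Her evaluation will show that the classifier performs at chance, with kappa near zero, although its accuracy may be as high as about 87%.

Negatives make up 2260 of the 2597 images, so calling everything negative gives 87% accuracy without using any image information. With uninformative texture, the classifier will probably lean heavily towards that class. Such accuracy could look impressive alone, but her other measures will expose it. Sensitivity for positive images will be near zero while specificity is near 100%. If boosting makes it predict the rarer classes more often, sensitivity will rise only as specificity falls, and the two will still sum to about 100% for each class. Kappa subtracts the agreement expected from the class frequencies, so it stays near zero either way.

With one image per patient, no patient appears in both training and test sets, and memorising training images will not improve held-out performance. Figures for the rarest classes will fluctuate between splits, but the overall result will correctly show no diagnostic ability.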